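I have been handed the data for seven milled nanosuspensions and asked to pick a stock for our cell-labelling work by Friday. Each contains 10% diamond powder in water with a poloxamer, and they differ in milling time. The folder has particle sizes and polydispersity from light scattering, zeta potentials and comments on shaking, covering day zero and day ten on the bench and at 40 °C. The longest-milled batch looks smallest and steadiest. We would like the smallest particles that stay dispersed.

My first question is whether anything could be growing that these readings would miss. With a milled drug that is fairly soluble in its vehicle, I would worry most about this very batch. Finer crystals are more soluble, warmth speeds the transfer, and the dissolved material can come back as occasional long needles while the average size hardly moves. I would not rank those samples before seeing them under a microscope.

But this solid is diamond. It does not dissolve in water at 40 °C, however finely it is milled, so there is no dissolved supply from which crystals could grow. The particles can stick together or pack into a sediment, and the folder already addresses both. I can do an ordinary comparison.

First, I will check that the same shaking routine, diluent and instrument settings were used on both days. If someone sonicated only the stored samples, I will need those measurements repeated.

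Second, I will divide each day-ten Z-average by its starting value, keeping the bench and warm samples apart. A ratio that differs from one by no more than the repeat readings do counts as no detectable change.

Third, I will look for increasing polydispersity or a new peak at larger sizes, since either would suggest clumping. I will read the zeta potentials as supporting information, because the poloxamer can protect particles that carry little charge.

Fourth, I will drop anything that left a cake after shaking, and choose the smallest batch that survives all these checks. At present that looks like the longest-milled one, and I have no reason to penalise it for being fine.

Finally, I will ask for a repeat preparation and a size check in our culture medium, where salts may cause aggregation. My Friday note will recommend the stock on the basis of ten days of dispersion stability.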